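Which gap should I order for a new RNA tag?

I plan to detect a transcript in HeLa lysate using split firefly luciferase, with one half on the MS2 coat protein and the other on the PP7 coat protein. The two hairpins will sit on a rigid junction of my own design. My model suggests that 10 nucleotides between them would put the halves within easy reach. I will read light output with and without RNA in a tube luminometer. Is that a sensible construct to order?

Best answer: Order a small panel of spacers alongside your 10-nucleotide design, and choose by measured brightness.

Being within reach does not guarantee light. In one rigid MS2/PP7 four-way junction that assembles split NanoLuc in lysate, a 3-nucleotide spacer is bright, 11 is dark and 21 partly recovers. The middle length probably twists the halves apart, although it could instead make the RNA misfold. That pattern is not established for other junctions, so yours needs its own check.

1. Make your design plus versions with 3-, 5-, 7-, 11- and 21-nucleotide spacers.
2. Since the scaffold is new, build both hairpin orders. In the known junction, putting PP7 first abolishes signal, for reasons that remain unclear.
3. Titrate RNA into your reporter lysate. Excess RNA lowers signal, so choose an amount below the point where light starts to fall.
4. Compare all the tags at matched molar amounts. Include no RNA, a binding-defective tag and a flexible tag as controls.
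5. If only the flexible tag lights up, use it or redesign the junction. If nothing lights up, check the reporter and the RNA amounts.

This tells you which spacers work, though it cannot tell you whether a dark one is twisted or misfolded. Don't count on longer flexible protein linkers as a shortcut. With split NanoLuc they add little light and leave the best spacer unchanged.

If you aren't committed to your own junction, the 69-nucleotide M-3-P tag (MS2, a 3-nucleotide spacer, then PP7) already works with split firefly luciferase in lysate. Otherwise, run the panel. Keep your 10-nucleotide spacer if it is near the brightest and well above the negative controls, and switch to the brightest if it is not.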